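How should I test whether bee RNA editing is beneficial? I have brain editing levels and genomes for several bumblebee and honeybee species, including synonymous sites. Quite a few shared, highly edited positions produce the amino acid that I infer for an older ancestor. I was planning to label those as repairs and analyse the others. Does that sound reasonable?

Keep them, since ancestry shows only that G was once acceptable. Instead, suppose editability is useless. Multiply the strongly edited synonymous count by the weak sites' recoding-to-synonymous ratio to cap the strong recoding sites preferring A. Those should become G at the background nonsynonymous rate, and the rest at least at the synonymous rate. Call ancestral editing without the tested bee, then count its substitutions. Significantly fewer suggests benefit across the set, though small sets lack power. Cephalopod results conflict and may not transfer, so check different species sets and ancestral calling rules separately.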